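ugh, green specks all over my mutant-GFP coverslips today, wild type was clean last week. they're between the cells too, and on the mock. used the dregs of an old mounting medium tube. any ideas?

I'd blame the old mounting medium, probably precipitate or microbial growth in the dregs. Specks between cells and on the mock aren't your mutant aggregating.

Put a drop of the old medium and a drop of fresh under clean coverslips with no cells, and image at the same settings. If only the old one has specks, bin it. If both are clean, check your PBS, fixative and any antibodies, and look at the cultures for contamination.

You may be able to rescue today's coverslips by removing any sealant, soaking them off in PBS, washing three times for five minutes and remounting in fresh medium. Include wild type alongside the mutant next time, since last week's slides can't control for today's reagents.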